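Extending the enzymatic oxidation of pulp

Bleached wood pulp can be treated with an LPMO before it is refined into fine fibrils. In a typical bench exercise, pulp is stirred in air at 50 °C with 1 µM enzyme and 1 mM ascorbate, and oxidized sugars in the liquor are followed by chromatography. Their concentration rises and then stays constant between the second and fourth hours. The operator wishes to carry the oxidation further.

Try fresh enzyme by itself first. An LPMO can become inactive while there is still enough reductant and cellulose to support another dose. Replenishing ascorbate at the same time can depress the yield, probably because surplus peroxide attacks the new protein.

This behavior is known mainly from microcrystalline cellulose, so verify it for pulp. Incubate portions for 20 hours with copper-loaded enzyme, ascorbate, both or neither, at the initial doses and matched volumes. Measure oxidized sugars again. Where enzyme alone revives oxidation, omit ascorbate unless including it gives more product.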